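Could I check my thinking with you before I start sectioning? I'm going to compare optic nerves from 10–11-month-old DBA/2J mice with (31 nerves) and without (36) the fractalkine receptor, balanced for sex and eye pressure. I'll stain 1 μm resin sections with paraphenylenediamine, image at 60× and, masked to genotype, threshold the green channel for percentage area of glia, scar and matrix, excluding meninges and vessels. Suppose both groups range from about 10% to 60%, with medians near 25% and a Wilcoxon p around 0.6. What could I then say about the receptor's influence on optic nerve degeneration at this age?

The main consideration is how faithfully non-axonal area tracks axon damage. Paraphenylenediamine darkens osmicated lipid, so degenerating axons and myelin debris stain alongside healthy sheaths and may escape the glial count. Receptor loss could also alter debris clearance or gliosis. To conceal a substantial difference in degeneration, however, those changes would have to offset it closely across mild and severe nerves. That is unlikely when damaged DBA/2J nerves replace large territories of axons with glial scar, and a range of 10% to 60% shows that the measurement captures this progression.

Processing could also contribute, since dehydration shrinks tissue, while section thickness and staining alter the threshold. Both genotypes share those steps, and a percentage cancels uniform shrinkage. Resin-filled gaps might add a little pale area, but hardly enough to erase a large group difference. If the knockout carries GFP, it will contribute nothing to a brightfield green channel after osmication and embedding.

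The supported conclusion is that receptor loss produced no detectable change in optic nerve degeneration, measured as glial and scar area, at 10–11 months and comparable eye pressure. The estimated shift should accompany that statement, with a confidence interval likely to be roughly ±7 percentage points. A large effect is unlikely, although modest effects or changes in axonal function remain possible.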